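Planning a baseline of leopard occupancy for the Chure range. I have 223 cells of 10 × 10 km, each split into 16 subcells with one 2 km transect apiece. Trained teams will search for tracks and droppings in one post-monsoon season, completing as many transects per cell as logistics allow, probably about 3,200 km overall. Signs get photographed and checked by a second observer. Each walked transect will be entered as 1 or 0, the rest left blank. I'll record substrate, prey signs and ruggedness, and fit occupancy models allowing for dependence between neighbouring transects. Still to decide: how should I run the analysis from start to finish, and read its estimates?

About 3,200 km gives 1,600 transects, or roughly seven per cell. Unequal effort would distort raw comparisons, but leaving unwalked transects blank lets the model account for it. Walked transects could still differ from skipped ones in accessibility, an error that would not cancel. Substantial bias would require selection strongly related to leopard signs beyond what substrate and ruggedness capture, so mapping coverage is a proportionate check.

The analysis can proceed as planned. Order transects as walked, preserving real adjacency and marking breaks. Standardize covariates, check collinearity and report naive occupancy. Compare standard and correlated-detection models by AIC, then model detection with substrate and ruggedness, followed by occupancy with prey and ruggedness. Express prey signs per kilometre walked so that they do not merely reflect effort. Check convergence, bootstrap goodness of fit and residual spatial pattern, and average predictions across well-supported models.

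The baseline is mean predicted occupancy across the 223 cells, with a bootstrap interval, and should exceed the naive proportion. It estimates the share of cells used by leopards that season, rather than abundance or the exact area inhabited. Covariate effects are associations, and sparsely walked cells will have less certain estimates.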